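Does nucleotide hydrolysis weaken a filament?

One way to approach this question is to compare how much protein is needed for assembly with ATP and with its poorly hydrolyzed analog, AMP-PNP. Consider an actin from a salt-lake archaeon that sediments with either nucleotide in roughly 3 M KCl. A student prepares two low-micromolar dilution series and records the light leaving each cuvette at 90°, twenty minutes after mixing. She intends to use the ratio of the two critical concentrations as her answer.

The ratio is meaningful only if both series detect polymer. With haloarchaeal actin, sedimentable filaments may contribute no measurable scattering, and breakpoints fitted to such readings describe noise. Waiting longer may not help unless a crowding agent is also present. Crowding is thought to collect filaments into bundles that scatter strongly.

The student should compare her highest concentration with and without 17.6% PEG 8000, using 3 mM magnesium nucleotide. If PEG is needed, she adjusts it until ATP gives a clear response, ADP remains near the protein-free blank, and no KCl crystallizes. This check matters because the conditions are known from only one protein.

She then incubates both series at the same PEG level for three hours at 37 °C, reads them at 315 nm, and confirms the plateau later. Fitting blank-corrected intensity to I = b + m·max(0, C − Cc), with C as total protein, yields each apparent critical concentration. A ratio Cc(ATP)/Cc(AMP-PNP) above one is consistent with destabilization by hydrolysis. It should be checked by PEG-free pelleting, and it does not establish disassembly rates in cells.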